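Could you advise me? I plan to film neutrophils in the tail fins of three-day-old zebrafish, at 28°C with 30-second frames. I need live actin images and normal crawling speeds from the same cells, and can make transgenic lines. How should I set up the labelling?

Your label will have to bind the structure whose performance you want to measure, and binding can change performance without obvious damage. Some calcium indicators, for instance, make the mouse hippocampal neurons they monitor more excitable. An actin reporter might similarly alter your neutrophils, and I would suspect slowing, which you would record as normal.

In fly pupal fat body with Lsp2-Gal4, LifeAct-GFP is the one to use, having no significant effect on speed. Utrophin-GFP slows those cells, and GMA-GFP changes speed without visible actin defects, despite prior use there. Images and precedent therefore prove little.

That ranking may not hold in fish. Try LifeAct-GFP first, tracking red nuclei in siblings with and without it. Treat larvae as replicates, and require both a small speed difference and normal actin dynamics.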